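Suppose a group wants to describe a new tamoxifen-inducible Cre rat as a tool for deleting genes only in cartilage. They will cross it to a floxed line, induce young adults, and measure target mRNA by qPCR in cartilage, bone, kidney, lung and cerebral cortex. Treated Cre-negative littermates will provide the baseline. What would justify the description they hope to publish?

Start from what each tube contains. If a fraction f of its cells loses the transcript, and all cells normally express it equally, relative expression is about 1 − f. Deletion in one cell per hundred gives 0.99, well within qPCR noise. A structure that was never collected contributes nothing at all. Flat readings therefore support preserved bulk mRNA in the named tissues, while "only in cartilage" concerns the entire rat.

Such gaps can hide candidate sites. In mice, Ucp1-CreERT2 with Ai9 can label a few choroid plexus cells, which an organ panel easily omits. Whether floxed targets are deleted there remains open. The rat needs its own search, since any extra sites may lie elsewhere.

It follows that the group should look without preselecting a few tissues. Cross the driver to a fluorescent Cre reporter, include Cre-negative and uninduced controls, and match age, housing and dosing. Inspect organs broadly and section whatever glows. This is workable, though not proven superior to qPCR. Name each extra site in the description, and test the floxed allele there by genomic PCR before assigning a whole-body phenotype to cartilage.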